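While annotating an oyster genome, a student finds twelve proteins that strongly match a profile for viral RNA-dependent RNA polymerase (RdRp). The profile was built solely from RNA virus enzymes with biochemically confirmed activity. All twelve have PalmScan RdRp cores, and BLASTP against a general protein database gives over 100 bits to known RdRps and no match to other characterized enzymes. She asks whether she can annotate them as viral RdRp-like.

A profile's probabilities come from its alignment, so high scores indicate resemblance to whatever was aligned. When that includes reverse transcriptases, as it has for Pfam PF05919 and PF00680, either family can score well, and separate profiles must compete for each hit. Here only confirmed RdRps contributed, which leaves nothing to split. The remaining possibility is a distant cross-match to reverse transcriptase, and her BLASTP and PalmScan results already address that while supporting RdRp. It follows that the usual reading holds, and she can annotate all twelve as proposed.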